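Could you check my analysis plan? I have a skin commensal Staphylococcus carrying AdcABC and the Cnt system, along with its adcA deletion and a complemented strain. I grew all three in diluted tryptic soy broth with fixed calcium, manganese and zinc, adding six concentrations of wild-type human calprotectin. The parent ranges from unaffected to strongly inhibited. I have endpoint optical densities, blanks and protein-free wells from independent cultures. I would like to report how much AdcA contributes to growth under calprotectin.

Your protein is wild type, so both metal-binding sites are intact and the ordinary comparison answers your question.

Trouble arises when a zinc-only variant stands in for native calprotectin. That variant leaves manganese and ferrous iron free, which appears to hinder zinc uptake through the Cnt metallophore and can exaggerate the need for AdcA. You made no such substitution, so go ahead with the data you have.

Subtract the blanks. For each strain and dose, calculate R = (optical density with protein)/(optical density without). Then report the defect, 1 − R(mutant)/R(parent), at each dose, with its uncertainty across independent cultures. Be cautious where the parent barely grows, because dividing by a small R magnifies noise.

If the mutant falls behind and complementation restores growth, report that as AdcA's contribution under calprotectin in this medium. If it keeps pace, report no detectable defect. Cnt may be covering for the loss, which you could check by asking whether an adcA cnt double mutant grows worse than either single mutant.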